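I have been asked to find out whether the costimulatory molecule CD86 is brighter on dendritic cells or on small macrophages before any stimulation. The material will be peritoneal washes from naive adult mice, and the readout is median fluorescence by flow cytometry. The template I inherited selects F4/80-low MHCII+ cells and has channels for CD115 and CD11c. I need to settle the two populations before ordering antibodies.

Among these cells, the CD115+ CD11c+ subset holds both monocyte-derived macrophages and apparent dendritic cells, and intracellular RELMα marks the former. If I defined macrophages by CD115, their CD86 median would blend two lineages. CD64 or CD206 would not rescue it. I will therefore surface-stain, fix, permeabilize and add anti-RELMα. Positive cells from that subset join the CD115+ CD11c− macrophages, and negative cells join the CD115− CD11c+ dendritic cells, before I calculate medians. Support for this assignment is thin, so I would confirm a surprising difference by testing Flt3L dependence.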